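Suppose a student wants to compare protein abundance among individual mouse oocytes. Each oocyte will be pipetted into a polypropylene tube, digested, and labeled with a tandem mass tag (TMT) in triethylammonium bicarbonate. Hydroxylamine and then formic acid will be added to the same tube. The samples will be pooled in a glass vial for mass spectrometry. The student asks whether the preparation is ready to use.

Question 1. What does the hydroxylamine do, and when is it a poor choice?

It consumes unused TMT so that tags cannot react with peptides from other cells after pooling. It is a poor choice when quenching and formic acid addition take place inside a polydimethylsiloxane (PDMS) chip. There the combination yields bubbles and dark channels, and the bubbles can displace liquid and hinder flow. On such a chip, one quenches with Tris for about an hour instead.

Question 2. Which detail settles whether that concern applies to the oocytes?

The material of the vessels settles it. Labeling, quenching and acidification all occur in polypropylene, and the pool goes into glass. The mixture never touches PDMS. Working with single cells does not by itself call for a different quencher.

Question 3. What, if anything, should the student change?

No change is needed, because hydroxylamine is the standard quencher for TMT reactions in tubes. The student should use it for the usual time, add the formic acid, and pool the oocyte samples.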